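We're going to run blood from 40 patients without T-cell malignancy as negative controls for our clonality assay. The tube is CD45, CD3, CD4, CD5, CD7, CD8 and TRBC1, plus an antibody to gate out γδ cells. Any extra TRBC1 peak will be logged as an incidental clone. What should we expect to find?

People usually warn that γδ cells mimic a TRBC1-negative clone, but you're removing them.

I'd look instead at reading every extra peak as a distinct lineage when only one of a pair of alternatives is labelled. A peak shows that cells stain alike. If it is faint, it doesn't tell you which alternative they carry, or whether they all carry the same one.

Expect mostly two clean peaks, with a sizeable minority of samples showing a dim subset among CD4 or CD8 cells. That is a known, unexplained artefact of staining TRBC1 alone. Real small clones also occur, in very roughly one such sample in eight, so your log would mix the two and overstate the background clone rate.

Dimness neither establishes nor excludes a clone. Log it as "TRBC1-dim subset, possible artefact, indeterminate for clonality", without forcing it into the positive or negative percentage. To resolve it, stain TRBC1 and TRBC2 in one tube, gate on the other markers, and collect 200 events or more. Log an incidental clone only when one isoform exceeds 85%, or when Vβ or rearrangement testing demonstrates it.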